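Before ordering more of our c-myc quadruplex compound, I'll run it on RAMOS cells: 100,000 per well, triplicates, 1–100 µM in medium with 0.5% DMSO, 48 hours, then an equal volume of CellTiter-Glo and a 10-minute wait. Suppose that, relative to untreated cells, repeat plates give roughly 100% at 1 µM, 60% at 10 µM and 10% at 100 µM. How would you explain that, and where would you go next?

I'd read that as the compound reducing growth or survival in a dose-dependent way, with an IC50 of roughly 15 µM, and I'd order enough for follow-up. CellTiter-Glo measures ATP, so the simplest explanation is fewer viable cells at 48 hours, through arrest, death or both.

Your reference is untreated cells, so could the DMSO be contributing? It's at 0.5% at every dose, though, and the 1 µM wells read 100% with that same amount present. So the solvent is doing little on its own, and it can't explain a fall to 10% when only the compound concentration changes.

Next I'd run eight to ten concentrations across that range to pin down the IC50, with annexin V staining and cell counts to separate killing from arrest. RAMOS cells depend on MYC, so the response fits your intended mechanism, although viability alone doesn't identify the target. I'd measure MYC mRNA and protein at about 6 and 24 hours using 10–30 µM, looking for a drop that comes before the cells are lost.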